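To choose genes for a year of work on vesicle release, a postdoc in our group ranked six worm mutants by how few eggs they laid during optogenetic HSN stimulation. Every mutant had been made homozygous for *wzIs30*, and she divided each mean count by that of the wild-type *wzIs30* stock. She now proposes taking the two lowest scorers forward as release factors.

Such counts arise from both the wiring of the HSNs and their signaling. Homozygous *wzIs30* sometimes spoils the wiring, at an unmeasured rate that may differ among mutants. Dividing by wild type cannot remove that difference, so her ranking could favor susceptibility to damage. For each mutant and the control, she should cross transgene-homozygous males with matching transgene-free hermaphrodites, then rerank using the fluorescent, heterozygous daughters. She should examine HSN anatomy in all seven genotypes, and treat low scorers as release candidates only where the neurons look normal.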